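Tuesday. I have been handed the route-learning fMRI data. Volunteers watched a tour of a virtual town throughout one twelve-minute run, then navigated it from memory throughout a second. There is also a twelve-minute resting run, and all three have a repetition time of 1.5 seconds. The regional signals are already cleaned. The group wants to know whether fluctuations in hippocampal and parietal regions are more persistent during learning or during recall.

This calls for a Hurst exponent from detrended fluctuation analysis. Does comparing memory phases need a special baseline? It would if each phase lasted seconds and I had to stitch pieces from many trials together. That tends to lift the exponent above the intact task value, towards that of segmented rest, so I would need a reference cut up in the same way.

Here, though, each phase fills its own run. I have 480 consecutive points per condition and nothing to stitch. I can analyse the runs as they stand, with intact rest as the reference.

For each region I will subtract the mean, take the cumulative sum and remove a quadratic trend in windows of size s. The root-mean-square residual gives F(s), and the slope of log F against log s gives H. I will inspect the curves and use one range that is straight for all three conditions.

Then I will compare learning with recall within participants, keeping regions separate and correcting for multiple tests. To check my code, I will scramble the time points, which should bring H near 0.5.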